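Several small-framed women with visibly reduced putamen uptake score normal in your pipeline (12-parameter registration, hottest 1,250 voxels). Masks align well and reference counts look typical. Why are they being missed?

Most likely, registration leaves their striata oversized, so 1,250 voxels sample only the hottest core and inflate the ratio. It scales the whole head, but striatal volume grows only as roughly intracranial volume^0.4.

1. Check the native-to-template affine determinant (DET, excluding voxel-size scaling) against your controls. Small heads should have larger values. For 2 mm voxels, use round(1250 × DET^0.6) per side, about 1,530 at DET = 1.4, in comfortably larger masks. Some bias may remain, so plot control ratios against DET before and after.

2. The selection may be drifting into preserved caudate or anterior putamen, even with aligned masks. Overlay the selected voxels, and if they cluster forward, score the posterior putamen separately with a fixed region.

3. Women tend to have higher binding, so pooled cutoffs can hide loss. Rescore against age-matched female controls.

Reprocess your controls and reset the cutoffs after any change, since scaling lowers normal ratios too. Meanwhile, let the visual read take precedence.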